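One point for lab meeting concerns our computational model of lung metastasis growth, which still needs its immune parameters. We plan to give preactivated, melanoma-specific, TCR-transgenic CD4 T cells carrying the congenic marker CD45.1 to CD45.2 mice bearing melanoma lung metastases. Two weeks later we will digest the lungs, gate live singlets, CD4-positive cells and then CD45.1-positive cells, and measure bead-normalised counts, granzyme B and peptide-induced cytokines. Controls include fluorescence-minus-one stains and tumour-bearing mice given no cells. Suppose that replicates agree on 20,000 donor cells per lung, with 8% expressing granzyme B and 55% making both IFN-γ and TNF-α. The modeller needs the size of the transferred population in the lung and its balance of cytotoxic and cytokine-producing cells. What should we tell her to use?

Before I hand over 20,000, I should ask what a donor cell has to do to be counted. It must come out of the lung alive, stain for CD4 and only then show CD45.1. The modeller wants all the transferred cells, which may be a larger set.

Could host cells be inflating the count? The mice given no cells and the fluorescence-minus-one stains deal with that. Beads correct for how much suspension is acquired. Digestion will leave some cells behind, so I must label the figure as recovered cells, but that is a familiar limit on any such count. Agreement between replicates cannot reveal a consistent omission.

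The CD4 gate bothers me more. CD45.1 records where a cell came from, whereas CD4 is a regulated protein, and these cells have spent two weeks in an animal bearing their antigen. I know that stimulation can lower surface CD4, and that CD4 T cells acquiring a cytotoxic programme can lose some helper lineage identity and gain CD8 features. I do not know whether that goes as far as CD4 loss here. If it does, we discard donor cells before asking whether they are donors, and those could be disproportionately the granzyme-positive ones. None of our controls would show it.

Would it matter enough? Purely as arithmetic, another 10,000 donor cells outside the gate, half expressing granzyme B, would change the total to 30,000 and the positive fraction from 8% to 22%. The model would have been given a quarter of the potential killers, and might attribute their effect to cytokines.

This is only a risk, but the existing files can settle it. I will gate CD45.1 directly from live singlets, set its boundary against the no-transfer mice, and recalculate counts, granzyme B and cytokines across all donor cells regardless of CD4. We should tell her to use those values. If almost all prove CD4-positive, she can keep 20,000 recovered cells, 8% and 55%, treating the percentages as potentially overlapping properties.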